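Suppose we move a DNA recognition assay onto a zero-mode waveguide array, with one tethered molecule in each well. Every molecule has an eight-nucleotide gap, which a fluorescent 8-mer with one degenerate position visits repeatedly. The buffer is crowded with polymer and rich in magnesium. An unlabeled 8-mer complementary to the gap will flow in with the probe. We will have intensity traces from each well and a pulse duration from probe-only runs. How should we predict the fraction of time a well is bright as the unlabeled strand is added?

Measure pulse duration with the unlabeled competitor present, because the prediction depends directly on it. A well with f pulses per second of total recording, averaging τ seconds each, is bright for a fraction B = fτ. Relative to probe alone,

B/B₀ = (f/f₀)(τ/τ₀).

If competitor only occupies empty gaps, the last factor is one. However, for partly degenerate probes in such gaps and buffers, excess matched competitor can markedly shorten measured dwells, even without a designed toehold. Using τ₀ then overestimates B by τ₀/τ, even if f is right. Evidence is limited and results differ between labs, so test this in your own wells.

Titrate matched and single-mismatch competitors separately, including zero and your working concentration. Count pulses and fit their durations at each point. If two exponentials are needed, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where the weights are event fractions. Check for missed pulses with shorter exposures, and finish without competitor to check for lost sites.

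If τ stays flat while binding falls, keep the blocking model over that range. If it falls, calculate B with the τ measured at your working concentration.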